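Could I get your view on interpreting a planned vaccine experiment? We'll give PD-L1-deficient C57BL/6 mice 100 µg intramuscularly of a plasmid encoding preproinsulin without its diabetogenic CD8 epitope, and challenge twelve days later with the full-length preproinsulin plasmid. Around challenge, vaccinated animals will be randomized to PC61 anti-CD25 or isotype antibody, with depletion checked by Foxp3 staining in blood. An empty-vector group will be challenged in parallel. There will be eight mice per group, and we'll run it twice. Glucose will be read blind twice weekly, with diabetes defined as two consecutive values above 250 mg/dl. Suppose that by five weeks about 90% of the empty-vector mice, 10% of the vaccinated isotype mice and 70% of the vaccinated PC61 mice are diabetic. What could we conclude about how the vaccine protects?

Let's put up the pooled numbers, with sixteen mice per group: about fourteen diabetic with empty vector, two with vaccine plus isotype, and eleven with vaccine plus PC61. The first comparison shows protection beyond that of plasmid DNA alone. The second, randomized among vaccinated mice, shows that anti-CD25 removes about three quarters of it.

Now we ask what else PC61 hits. Activated effector T cells also express CD25, and the antibody is present while they are being primed. But impairing them should reduce diabetes, whereas we see more, so this cannot readily explain the reversal. Together with incomplete regulatory T cell depletion, it might explain 70% rather than 90%, although that gap is too small to interpret here. Our Foxp3 stain is the right check, because PC61 can mask CD25.

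Next, could depletion cause diabetes independently of the challenge in these PD-L1-deficient mice? It would have to do so in most animals within five weeks. PC61 gives partial, temporary depletion, sparing CD25-low regulatory cells, and the vaccine lacks the diabetogenic epitope, so that is unlikely. A vaccinated, PC61-treated, unchallenged group would check it directly.

So we can conclude that protection depends substantially on CD25-positive cells, most likely Foxp3-positive regulatory T cells, acting around or after challenge. The pathogenic response remains available and is being actively restrained, which argues against its permanent deletion. Whether the vaccine induces new preproinsulin-specific regulatory cells or relies on existing ones is a further question for antigen-specific assays or cell transfer.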